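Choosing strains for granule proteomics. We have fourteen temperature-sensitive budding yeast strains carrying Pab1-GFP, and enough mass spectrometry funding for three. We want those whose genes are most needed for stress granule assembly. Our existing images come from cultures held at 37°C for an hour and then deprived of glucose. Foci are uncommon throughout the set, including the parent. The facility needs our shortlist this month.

Repeat the imaging before choosing. An hour at 37°C can itself suppress granules, and a suppressed parent hides real defects.

1. Pilot wild type with 0, 10, 20, 30 and 60 minutes at 37°C, because the timings rest on one laboratory's work in rich medium. Accept holds that keep induction (percent starved cells with foci minus percent fed) near its unshifted value.
2. Split mid-log 25°C cultures. Leave half unshifted and resuspend half in prewarmed 37°C glucose medium for **about 10 minutes**. Limiting heat matters most.
3. Wash into medium with or without glucose for 10 minutes, keeping each half at its temperature to limit protein recovery. If wild type responds weakly, reduce the heat. Longer starvation lets granules resolve and slow mutants catch up.
4. Image immediately and score blind to avoid bias, counting at least 100 cells in each of three biological replicates.
5. Shortlist strains that lose substantially more induction on shifting than the parent, since this accounts for heat alone.
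6. Retest negatives after an hour at 33°C, because some alleles inactivate slowly. They remain inconclusive until loss of protein or activity is confirmed.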